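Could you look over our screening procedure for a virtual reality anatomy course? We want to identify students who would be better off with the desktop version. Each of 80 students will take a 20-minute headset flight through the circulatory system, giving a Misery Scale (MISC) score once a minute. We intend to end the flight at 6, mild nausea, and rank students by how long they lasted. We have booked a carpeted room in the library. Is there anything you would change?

End the flight at the first score of 4 or higher, and rank students on their early symptoms. Choosing course software does not justify making anyone vomit, and waiting for nausea leaves no reliable time to prevent it. The scores between 6 and vomiting at 10 can pass in seconds, even in someone who has seemed stable for minutes.

Tell students to speak up the moment anything changes and to remove the headset if they feel nauseated. A question once a minute could miss the whole episode. You could use 5 as the limit if the data mattered more, but both limits are untested precautions, so mention vomiting in the consent form and keep bags within reach.

For the ranking, divide each student's final MISC by the minutes of exposure, provided the scores rose steadily. Model fits to ratings up to 3 can also indicate susceptibility, whereas records ending at 2 are unlikely to help.

To see who is accelerating, fit MISC = a·t^b, with t as elapsed time, and look for b above 1. The usual models with fast and slow pathways forecast these people worst, because their curves always flatten. Neither a low b nor a flat trace is a reason to let someone continue.

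Should you keep 6, multiply enrolment by a risk of roughly 6–25% per session. That means about 5–20 of your students retching or vomiting. Prepare for 20 and move to a room with a washable floor. This range comes from sparse evidence on physical oscillation without vision, so headset rates could be quite different.

Check your own rate with a pilot. Keep taking scores after the headset comes off, tally events by student and by session, and tighten the limit if necessary. Even 15 uneventful volunteers leave room for a risk of about 3/15, or 20%.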